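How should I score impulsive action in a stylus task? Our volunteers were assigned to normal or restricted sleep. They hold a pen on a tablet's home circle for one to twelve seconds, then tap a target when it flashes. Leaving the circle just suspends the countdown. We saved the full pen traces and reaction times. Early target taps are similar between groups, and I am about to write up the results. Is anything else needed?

Yes, you need to count the times the pen left home and came back before the flash. So far, you can say only that completed premature responses did not detectably differ. Aborted movements take less effort, can be several times as common, and may differ between groups even when taps do not.

1. Classify every early departure. A prompt return without a target tap is a premature initiation, while an early tap is a false alarm. Give them equal standing as outcomes. This step matters most.

2. Hide the group labels and inspect departure durations to set cutoffs for signal jitter and long breaks. Check traces or video, because heavy filtering deletes real initiations.

3. Divide each person's counts by their number of trials. Keep multiple events within a trial, but drop trials repeated after errors.

4. Graph both rates against the scheduled wait. Separate short from long waits so that easy trials cannot swamp an effect, fixing the split before further group comparisons.

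5. Model sleep group, wait length and their interaction, accounting for sex and repeated measures. Make sure a few volunteers do not explain the result. Compare completed trials and mean reaction times, since tired people may be slower or less motivated.

6. Examine attention separately through reaction-time skewness for each person and wait category: n × Σ(x − mean)³ / [(n − 1)(n − 2)s³]. Here x is a reaction time, n is the number of trials and s is the sample standard deviation. Distrust a high value produced by one trial.

Publish both impulsivity outcomes whatever they show. The approach rests on rodent tasks with unpenalized holds, and initiations may not be more sensitive in yours. Check whether the departures head toward a target, and record general activity independently if you need to distinguish impulsivity from restlessness.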